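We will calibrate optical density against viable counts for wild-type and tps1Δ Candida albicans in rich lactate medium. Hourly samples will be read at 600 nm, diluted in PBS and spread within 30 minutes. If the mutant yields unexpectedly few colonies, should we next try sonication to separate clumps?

Only one of your two measurements follows a transfer of live cells, and handling can change what it should preserve. Similarly, heavy use of drugs meant to hold ribosomes in place can weaken the associations being measured, probably by provoking a stress response.

Here dilution would depress the counts, making live cultures seem partly dead. Lactate-grown tps1Δ cells lose viability within 20 minutes in PBS, apparently through hypoosmotic shock. Normalising to the first sample won't necessarily help, since the loss might vary. Try this before sonicating.

1. Hold early and late samples of both strains in PBS, growth medium and 1 M sorbitol for 30 minutes.
2. Plate, and divide each count by that from medium.
3. Unless sorbitol recovers poorly, build both calibrations with it, plating promptly.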